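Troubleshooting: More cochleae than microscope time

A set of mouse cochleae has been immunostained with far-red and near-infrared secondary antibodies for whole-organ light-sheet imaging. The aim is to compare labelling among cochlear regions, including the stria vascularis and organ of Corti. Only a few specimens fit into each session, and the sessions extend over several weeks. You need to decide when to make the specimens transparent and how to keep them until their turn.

**Limit time in dibenzyl ether (DBE) to one week.** Leaving the whole set in DBE is attractive because many fluorophores tolerate it. After one to two weeks, however, the stria starts emitting nonspecifically at 647 nm and, nearly always, at 790 nm. The emission keeps growing and can overwhelm antibody signal. Pigment fades meanwhile, so deteriorating specimens actually look better. Random imaging order merely spreads the error, and subtracting adjacent tissue misses it.

**Prepare the specimens.**

1. Pick a route before dehydrating. Ethyl cinnamate (ECi) is preferable when cleared specimens must queue, as it stays stable for several weeks. It removes less pigment, so verify that your strial target is visible.
2. Keep all incubations stationary to avoid rupturing the organ of Corti. An occasional inversion is enough for alcohol steps.
3. Remove excess bone and vessels. Mount in 1% low-melt agarose with the modiolus square to the optical path.
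4. Use 20, 40, 60, 80 and 100% ethanol for an hour apiece, then replace the last bath and leave overnight.

**Finish by one route.**

- For ECi, immerse directly, wait at least overnight, and keep in darkness at room temperature.
- For DBE, dehydrate just the upcoming session's specimens, about three days early. Apply dichloromethane and ethanol at 2:1 for three hours, two 15-minute changes of neat dichloromethane, and DBE for roughly a day. If the imaging chamber contains ECi, equilibrate in that for an hour or more. Keep uncleared specimens dark in PBS with azide at 4 °C, or stagger future staining.

**Verify the limit.** Run controls lacking primary antibody alongside, and chart intensity against days stored for every region and channel. Set your cutoff before their strial signal climbs.

The timings are qualitative and come from one pigmented strain in one laboratory. Albino tissue, the buffer hold, prolonged ECi storage after DBE, and ECi storage past a few weeks all need your own checks.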